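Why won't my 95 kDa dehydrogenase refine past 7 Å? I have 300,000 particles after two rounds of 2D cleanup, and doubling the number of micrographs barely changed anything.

My best bet is that the particles have too little signal to align, usually because of thick ice or lingering junk. More of the same images won't fix that. Your 2D classes are the quickest way to tell this from the other causes.

If they look like smooth blobs, keep only the thinnest ice with CTF fits better than 4 Å. Repick with Topaz, then run two or three rounds of heterogeneous refinement against one good volume and several decoys. Rebuild the starting model with ab initio limits of about 12 Å initially and 5 Å finally, then use non-uniform refinement. Ending up with 60,000 particles is fine.

If the classes are sharp but mostly alike, suspect preferred orientation and check the directional FSC. Collecting at 30 degrees tilt or adding 4 to 8 mM CHAPSO, with more concentrated protein, usually helps.

If varied views show a sharp core and fuzzy edges, domains are probably moving. Refine the core locally, and freeze with saturating cofactor plus an inhibitor. Many dehydrogenases are dimers or tetramers, so compare C1 with the expected symmetry, and check that binning hasn't put Nyquist near 7 Å.

Should reprocessing fail, recollect in the thinnest ice that holds particles, at about 0.8 Å per pixel with an energy filter. Beyond that, add a Fab for alignment.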